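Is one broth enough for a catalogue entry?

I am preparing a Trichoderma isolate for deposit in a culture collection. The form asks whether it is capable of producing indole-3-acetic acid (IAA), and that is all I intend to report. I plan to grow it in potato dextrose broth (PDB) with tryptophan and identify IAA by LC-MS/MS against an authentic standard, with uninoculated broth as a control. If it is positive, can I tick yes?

Yes, provided the culture clearly exceeds the uninoculated control.

The choice of broth becomes a problem when someone uses it to explain a plant response elsewhere. There are Trichoderma strains that give IAA in PDB with tryptophan and none detectable in liquid 0.2× Murashige and Skoog medium, despite stimulating Arabidopsis lateral roots on the corresponding agar. Anyone attributing that branching to IAA needs to assay the plant medium beside PDB and measure the co-culture itself.

Your form asks only whether the isolate is capable of making the compound. A chemically confirmed positive under one set of conditions answers that, and a negative in another medium would not undo it. Screening in dilute plant medium alone could even make you miss a producer.

So grow replicate cultures, incubate the control with the same tryptophan for the same time, and match retention time and fragment ions to your standard. If they match and the signal is well above the control, tick yes and write "in PDB with L-tryptophan" beside it.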